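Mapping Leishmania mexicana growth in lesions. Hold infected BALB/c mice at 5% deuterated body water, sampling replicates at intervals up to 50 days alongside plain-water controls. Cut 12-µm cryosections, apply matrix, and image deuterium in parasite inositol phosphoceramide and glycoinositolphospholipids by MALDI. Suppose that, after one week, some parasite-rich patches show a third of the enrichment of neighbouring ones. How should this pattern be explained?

Deuterium enters these parasite lipids during synthesis, so enrichment reports the fraction made since labelling began. Because it is an isotope ratio, fewer parasites alone would not lower it. Unequal access to label is also implausible, since body water equilibrates within hours and exposure lasts a week.

The more serious question is whether nondividing parasites renew their membranes fast enough to label like dividing ones. Growth requires new membrane in addition to maintenance, and renewal fast enough to conceal growth would push all patches towards the same plateau. The threefold contrast shows that this has not happened. A shared background of renewal would instead make the contrast understate the difference in growth.

The pattern is best explained by local differences in parasite physiology, with weakly labelled patches containing slower-growing, less biosynthetically active amastigotes, or a larger share of quiescent ones. Their average fractional lipid synthesis rate is roughly a third of their neighbours', or less if those neighbours are approaching saturation. The 50-day series can establish the plateau and rates, although doubling times derived from them will be minimum estimates because some label reflects renewal.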